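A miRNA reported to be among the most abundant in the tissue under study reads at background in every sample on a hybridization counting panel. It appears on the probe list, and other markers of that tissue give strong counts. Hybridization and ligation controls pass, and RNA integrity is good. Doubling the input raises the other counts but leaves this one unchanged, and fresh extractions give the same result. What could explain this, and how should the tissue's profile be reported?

My best bet is that the assay is blind to this particular miRNA, as can happen with miR-124 on the nCounter human v1 panel. A count that ignores doubled input while the others rise is background, and passing controls only show that the chemistry works for the control sequences. The repeat extractions and strong tissue markers argue against bad RNA or the wrong tissue.

One possible cause is poor tagging or detection of that sequence. Ligation-based panels need a bridge oligo to match the miRNA's 3' end, so if the tissue mainly makes a longer, shorter or tailed isomiR, it can be missed. The probe may also simply perform badly. Next, check for an annotation mismatch, since the probe may target the other arm, another species or an outdated miRBase entry. Finally, the reported abundance may be inflated by sequencing library bias, or apply to a different age or region.

Start by comparing the probe's target with the dominant reads in public small RNA data, and ask the manufacturer whether it has ever given a strong signal. Then run RT-qPCR on the same RNA with a standard curve and a known positive tissue, preferably using a poly(A)-based assay, which tolerates 3' variation better. Include at least two anchors, meaning miRNAs measured well on both platforms. A strong result for the missing miRNA places the fault with the panel. If only the positive tissue amplifies well, your samples probably do contain little.

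To find the mechanism, run synthetic versions of the annotated sequence and the dominant isomiR in separate lanes at low femtomolar to picomolar concentrations. If only the annotated form counts, end variation explains it, and if neither does, the probe assay has failed. Small RNA sequencing with randomized adapters is the fallback.

Report the profile as the highest-counting miRNAs on this panel, since probe efficiencies differ and others could be underestimated too. List this one as not detected by the assay, never as absent. If qPCR shows it is abundant, omitting it inflates every other share, so estimate its counts in each sample as anchor counts × 2^(anchor Cq − target Cq). Average across anchors, replace the failed reading and recompute shares and ranks, labelling the value as qPCR-derived. This assumes similar assay efficiencies and representative anchor probes, so check that the ranking holds with each anchor alone, and treat percentages as approximate unless target and anchors are calibrated with synthetic standards.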